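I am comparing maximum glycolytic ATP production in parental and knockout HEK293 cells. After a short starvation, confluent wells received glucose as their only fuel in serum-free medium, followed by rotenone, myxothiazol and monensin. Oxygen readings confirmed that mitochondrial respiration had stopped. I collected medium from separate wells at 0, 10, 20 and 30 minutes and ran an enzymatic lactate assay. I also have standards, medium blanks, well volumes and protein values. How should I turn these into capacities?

You can use the ordinary conversion from lactate release to ATP. This drug combination calls for extra care when capacity is inferred from acidification, because cells can then show an apparent glycolytic rate even without sugar. Matched sugar-free wells reveal how large that floor is. You measured lactate itself, however, so neither unidentified acid nor an overestimated pH change enters your result. Proceed as follows.

1. Subtract the assay blank and convert each reading to lactate concentration using your standard curve. The standards should be in the same medium as the samples. Dilute and repeat any sample above the linear range, and account for that dilution.
2. Multiply each concentration by the volume of medium in its well. A concentration in µM multiplied by a volume in µL gives pmol. Since each time point came from a separate well, there is no withdrawn volume to allow for.
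3. Divide each amount by that well's protein, so that differences in cell mass do not appear as differences in metabolism.
4. Plot pmol lactate/µg protein against time and fit the linear portion. Using the slope excludes lactate already present at time zero. If the first interval lags while the drugs take effect, fit the later points.
5. Convert at one ATP per lactate, because each glucose yields two lactate and two net ATP. The slope is then your capacity in pmol ATP/min/µg protein. This assumes that glucose supplies the lactate and that growth is negligible, both reasonable for your brief assay.
6. Calculate one capacity per cell line in each independent experiment, and report the difference between lines with its uncertainty.

Buffering power and respiratory CO₂ do not enter this calculation, and you should not deduct an acidification floor. Describe the values as glycolytic capacities measured by lactate release under respiratory inhibition and monensin.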